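A faint brainstem on an MRI scan, a day after manganese tracer is injected into a mouse's cortex, suggests that little tracer got there. In fact the region may have been bright hours earlier. It probably dims because the supply runs down while removal carries on.

An empty section of rat brain invites the same mistake. Small fibrin clots sent up the carotid artery do arrive and plug vessels, but can be cleared, by an unknown route, within a day. Neither final picture records what came before it.

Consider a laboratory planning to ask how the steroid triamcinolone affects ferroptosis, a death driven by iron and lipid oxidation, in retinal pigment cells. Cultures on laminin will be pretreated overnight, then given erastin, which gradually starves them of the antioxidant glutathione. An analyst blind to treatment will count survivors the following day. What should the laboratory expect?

This design also asks the last frame to tell the whole story, although intervening events can remove an early contrast. Erastin is the injection, and the survival gap between groups is the signal that might vanish. If steroid-treated cells die sooner but controls then catch up, the drug will look harmless.

A gap, unlike a clot, can also reopen in the opposite direction. In a kidney tubular line, the related steroid dexamethasone brings more erastin-induced death at 16 hours and less at 24. It lowers glutathione, but also induces the iron-storing protein ferritin, which apparently matters more in the end. That evidence comes from one line, so for retinal cells neither direction can be promised.

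The laboratory should count every four hours or so, from the first deaths until most controls have died, and report at each time whether steroid-treated cultures fare better or worse. An early disadvantage should be followed to the end, with ferritin and loosely bound iron measured alongside glutathione in both early and late samples.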